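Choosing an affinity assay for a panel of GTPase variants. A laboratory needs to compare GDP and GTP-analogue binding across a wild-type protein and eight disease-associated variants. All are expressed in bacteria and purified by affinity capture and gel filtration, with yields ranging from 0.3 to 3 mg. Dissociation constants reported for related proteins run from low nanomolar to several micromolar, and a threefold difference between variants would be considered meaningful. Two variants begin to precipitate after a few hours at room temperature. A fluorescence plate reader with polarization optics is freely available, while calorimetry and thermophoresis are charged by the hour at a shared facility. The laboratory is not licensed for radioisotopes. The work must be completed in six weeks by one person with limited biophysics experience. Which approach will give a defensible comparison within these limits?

Use fluorescence polarization on the plate reader, competing unlabelled GDP and GMPPNP against one fluorescent nucleotide. It needs little protein, is quick to learn and should resolve threefold differences, while competition gives affinities for the unlabelled ligands.

First deal with co-purified nucleotide, which can distort each variant's apparent affinity differently. Treat with bead-bound alkaline phosphatase in buffer containing about 200 mM ammonium sulfate to encourage release, remove the beads and desalt. Confirm removal by HPLC or the UV spectrum of an acid extract. Empty GTPases are fragile, so keep them cold and use them promptly.

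Start with 2 to 5 nM BODIPY-GDP in 20 µL wells of a black, low-binding 384-well plate. Use 25 mM HEPES pH 7.5, 150 mM NaCl, 5 mM magnesium chloride, 0.5 mM TCEP and 0.01% Tween-20. Titrate each variant to obtain its own tracer Kd, then run 12-point competitions with 50 to 70% of tracer bound. Include tracer-only and excess-GDP controls, and read repeatedly to establish equilibrium. Fit anisotropy with an exact competition model, correcting for intensity changes on binding, because raw IC50 values aren't comparable between variants.

Pilot wild type and both unstable variants during the first two weeks, choosing one temperature that all tolerate. Spend three weeks on the panel, with three independent runs and preferably two preparations each, and report ratios to wild type with confidence intervals. Keep the last week for repeats.

If binding is too tight, or precipitation precedes equilibrium, measure mant-nucleotide association and dissociation rates instead, although association may need stopped-flow. For variants that cannot survive stripping, EDTA-assisted loading still allows off-rate comparisons, but these aren't affinities. Calorimetry is useful for cross-checking wild type and one abundant variant, but consumes too much for the whole panel. Thermophoresis adds cost without solving either stability or nucleotide occupancy.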